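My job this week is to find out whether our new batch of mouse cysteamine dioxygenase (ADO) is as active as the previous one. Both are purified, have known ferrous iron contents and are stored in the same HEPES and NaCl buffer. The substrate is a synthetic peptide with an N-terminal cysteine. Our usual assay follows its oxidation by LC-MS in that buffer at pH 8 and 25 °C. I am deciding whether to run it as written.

The essential step is to measure both batches side by side under identical conditions and divide each initial rate by its ferrous enzyme concentration.

Does the buffer need changing first? It would if I wanted fast oxidation of cysteamine. That small substrate seems to bind mostly through its thiolate in water, and concentrated glycerol speeds it up by bringing the amine onto the iron too. My substrate, however, is an N-terminal cysteine peptide, which should already bind mostly through both groups. There is little for glycerol to correct. This expectation rests on binding evidence rather than measured rates, but my batch comparison is valid either way, and the two stocks bring identical solvent with them.

I will therefore keep the ordinary aqueous assay. I will equilibrate the buffer with air, add enzyme, start with fresh peptide and quench several early time points, running replicates and a control without ADO. Then I will fit the linear part of product formation and report the ratio of normalized rates with its uncertainty.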